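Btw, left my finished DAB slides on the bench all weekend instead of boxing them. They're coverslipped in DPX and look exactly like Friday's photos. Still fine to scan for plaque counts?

Yes, go ahead and scan them. DAB forms a very stable, insoluble deposit, and under DPX it keeps for years, so a weekend of room light won't affect your plaque counts. The time lying flat will also have helped the mountant set.

Before loading, just do the usual checks:

- Make sure the DPX is dry at the edges, so it doesn't stick to the scanner rack.
- Wipe the coverslips with lens tissue, since dust can be counted as small plaques.

Box them afterwards, as counterstains can fade with months of light.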